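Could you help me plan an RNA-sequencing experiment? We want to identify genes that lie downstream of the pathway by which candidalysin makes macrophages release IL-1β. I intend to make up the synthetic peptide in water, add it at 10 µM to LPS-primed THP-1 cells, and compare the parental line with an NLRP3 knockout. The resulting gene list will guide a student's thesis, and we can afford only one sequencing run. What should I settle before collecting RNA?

Dissolve the powder in neat DMSO at 1 mM and work around 1 µM, serum-free, with 1% DMSO throughout. Water leaves microparticles and gives roughly tenfold less cytotoxicity. In THP-1 cells, IL-1β release needs NLRP3 with 10 µM water-prepared peptide but not with 1 µM DMSO-prepared peptide, so your gene list could depend on the solvent. Results differ between labs, so inspect both preparations of your lot microscopically and test each with the NLRP3 inhibitor MCC950. Sequence the knockout only if MCC950 reduces the response to particle-free peptide.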